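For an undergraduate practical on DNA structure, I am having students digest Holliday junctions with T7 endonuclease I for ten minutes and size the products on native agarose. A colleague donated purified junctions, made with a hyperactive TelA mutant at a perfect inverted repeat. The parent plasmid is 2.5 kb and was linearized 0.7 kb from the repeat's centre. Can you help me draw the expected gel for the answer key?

Draw a strong band at 1.8 kb and a dimmer one at 0.7 kb. These are single arms. Your students' textbook shows two strands being cut, leaving arms in pairs, but this material usually behaves as if all four were cut, even in a quick digest. Show the paired products, at 1.4, 2.5 and 3.6 kb, as possible minor bands. Requesting junctions with an asymmetric centre would not dependably restore the textbook picture. Because the evidence comes from one laboratory, rehearse the digest beside an undigested sample before printing the key.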